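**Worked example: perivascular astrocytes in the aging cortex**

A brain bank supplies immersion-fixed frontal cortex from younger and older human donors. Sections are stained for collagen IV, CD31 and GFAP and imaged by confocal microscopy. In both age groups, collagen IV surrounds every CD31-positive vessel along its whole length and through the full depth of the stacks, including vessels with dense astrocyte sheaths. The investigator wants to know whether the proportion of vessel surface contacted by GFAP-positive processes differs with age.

The standard collagen IV mask is appropriate for this material. A vessel mask becomes misleading when the chance of a segment being included depends on how well it is covered. That can happen in perfusion-fixed adult rat brain, where GFAP-rich segments often show little or no collagen IV staining. Their omission lowers measured coverage, and the surface must then be built from an independent label.

In these human sections, collagen IV accompanies the endothelial marker everywhere, including beneath dense sheaths, in both groups. The best-covered segments will enter the mask with all the others, so the analysis proceeds in the ordinary way.

1. Select fields from matched cortical layers without reference to GFAP brightness, and code the files to conceal donor age.
2. Segment the collagen IV channel with a consistent rule and build the outer vessel surface. Inspect overlays to confirm that it follows the stained walls.
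3. Segment GFAP separately. Do not use it to edit the vessel surface.
4. Measure the offset between the collagen surface and processes that are clearly apposed to it. Choose a contact distance from these measurements and apply it to all donors.
5. Sum the areas across each donor's fields, and calculate coverage as 100 × surface area within the contact distance of GFAP / total vessel surface area.
6. Compare the age groups with the donor as the unit of replication, using similar ranges of vessel caliber.

The report should give the contact distance and state that collagen IV was continuous along CD31-positive vessels. No correction for missing surface is needed. The result describes the apposition of GFAP-positive processes at the resolution of the light microscope. Whether the endfeet have normal fine structure is a separate question, which requires electron microscopy.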